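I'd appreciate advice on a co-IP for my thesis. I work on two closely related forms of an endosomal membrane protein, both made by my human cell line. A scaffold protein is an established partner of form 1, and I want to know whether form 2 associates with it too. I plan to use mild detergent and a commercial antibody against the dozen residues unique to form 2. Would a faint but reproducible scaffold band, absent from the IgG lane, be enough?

Not yet, because you would first need to know whether form 1 is on those beads. There is a precedent in ab18529, which is sold against LAMP2B but also precipitates plenty of LAMP2A, with faint bands of the LAMP2A partners CD63 and Alix. Those bands may come from the antibody binding LAMP2A with its partners attached, or from carryover in incompletely dissolved membrane.

Set up three pulldowns from equal shares of lysate, using your form 2 antibody, a form 1 antibody and matched IgG. Probe the input and each eluate for the scaffold and, crucially, for form 1 with a reagent specific to it. One that recognizes both forms won't settle anything.

More form 1 in the form 2 lane than in the IgG lane means mixed capture. I'd then try cells missing only form 1, making sure they retain form 2 and the scaffold. Recovery above background there shows that form 1 is dispensable. Until you have that result, report a mixed pulldown as such and assign the scaffold no role as a form 2 partner.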